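Reverse pull-downs are meant to confirm that two proteins associate, by showing that capturing either recovers the other. Real partners often pass only one way, perhaps because complexes separate during capture, so demanding both loses members.

Water testing has a comparable weakness. Some Legionella pneumophila isolates inexplicably fail both the standard nutrient and antibody tests, and go uncounted. Both procedures require something that only some true positives provide.

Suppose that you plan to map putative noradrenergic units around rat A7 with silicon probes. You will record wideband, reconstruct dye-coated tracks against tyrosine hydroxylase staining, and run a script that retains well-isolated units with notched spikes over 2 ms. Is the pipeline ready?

The script also imposes a requirement ahead of independent evidence, so exceptions never get examined. Unnotched cells are its one-way partners. With glass electrodes, putative noradrenergic A7 spikes often lack notches and overlap others in width. Suspect that your map would be too sparse as well. Screen instead for a disproportionately late trough, checking that this transfers to probes:

1. Filter all units at 0.3–3 kHz and orient main peaks upward.
2. Measure from onset to the post-peak zero crossing (D2) and following trough (D3).
3. Check that ordinary spikes give D3/D2 near 1.5.
4. Treat ratios above about 1.7 as candidates, moving the cutoff to your histogram's gap. Without a gap, don't split.
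5. Map candidates lying among stained neurons as putative noradrenergic, regardless of notches.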